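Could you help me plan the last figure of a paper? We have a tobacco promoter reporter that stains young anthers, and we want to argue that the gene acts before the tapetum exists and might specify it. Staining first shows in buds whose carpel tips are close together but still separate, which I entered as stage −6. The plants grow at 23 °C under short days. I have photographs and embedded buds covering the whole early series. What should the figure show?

It should show whether the first stained anthers actually lack a tapetum. Separate carpel tips cannot establish that, because closure is slow and the inner tapetum arrives about two days ahead of fusion under short days. Your earliest positive buds probably have one already.

1. Section the embedded series, including younger buds whose carpels are only starting to arch. For each bud, record reporter signal, inner tapetum, outer tapetum and carpel fusion as independent observations. Treat tips with distinct epidermises as unfused.

2. Measure each pistil, using the sections for those shorter than 3 mm.

3. Plot all four observations against pistil length, and make this your main panel. Include buds that fit two stages at once.

If signal consistently appears in smaller buds with no recognizable inner tapetum, you can say that promoter activity precedes it, although a role in specification needs functional evidence. If signal appears with or after that layer, revise the claim. The two-day estimate has a narrow basis, so let your own sections decide the order.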